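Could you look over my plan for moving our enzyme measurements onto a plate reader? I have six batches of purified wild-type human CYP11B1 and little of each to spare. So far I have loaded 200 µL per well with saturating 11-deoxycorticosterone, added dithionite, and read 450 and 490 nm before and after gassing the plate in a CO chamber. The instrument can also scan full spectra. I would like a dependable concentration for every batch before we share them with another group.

Replace the steroid in your CO wells with 5 mM Cymal-5. Dithionite reduces only part of CYP11B1 even when substrate is saturating, and the ferric remainder cannot bind CO, so your present readings will run low on any instrument. This detergent lets the wild-type enzyme convert fully.

1. Prepare two wells per batch at about 1 µM enzyme in 50 mM potassium phosphate (pH 7.4), 150 mM NaCl, 20% glycerol and 0.05% Tween 20, at room temperature. Include matched enzyme-free blanks.
2. Determine the path length, l, in centimeters for each mixture, since detergent changes the meniscus.
3. Collect absolute spectra at the start and after every addition. Your two-wavelength differences cannot reveal ferric enzyme. Expect an initial peak near 417.5 nm.
4. Give the first well Cymal-5, then fresh dithionite, and save the reduced spectrum. Apply CO in a fume hood, seal the plate, and scan until the 448 nm band stops growing.
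5. Look for a leftover peak near 392 nm, meaning unreduced enzyme, or a bump at 420 nm, suggesting inactive P420. If neither appears, subtract the reduced spectrum. The stock concentration in µM is (ΔA450 − ΔA490) × dilution factor / (0.091 × l).
6. Give the second well 400 µM 11-deoxycorticosterone from concentrated DMSO stock, without dithionite. Confirm that the peak moves to about 392 nm and that extra steroid changes nothing. The stock concentration in µM is A393 × dilution factor / (0.096 × l).
7. Compare the answers. If reduction stalls or P420 grows, treat the CO figure as a minimum and use the 393 nm figure. The latter uses a general P450 coefficient and can count inactive heme, so it requires pure protein and a clean shift.

Signals in wells are small, so check one batch in a cuvette too. Tell the recipients to leave Cymal-5 out of activity assays, because it may bind like a substrate.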